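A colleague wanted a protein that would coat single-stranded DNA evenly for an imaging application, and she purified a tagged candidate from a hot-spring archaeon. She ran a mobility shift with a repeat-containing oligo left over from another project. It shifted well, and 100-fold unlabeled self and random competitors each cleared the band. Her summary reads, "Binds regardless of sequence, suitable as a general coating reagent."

The gel supports DNA binding, but even coating requires similar affinities, which she has not measured. A strongly selective protein could have produced the same lanes.

For limiting protein and saturating probe, expect a residual signal near 1/(1 + x/r), with x the competitor excess and r the competitor's Kd over the probe's. Random DNA that binds ten times more weakly would still erase about nine tenths of her band. She also never tested the oligo's complement, which could be a much better ligand. Refining the random competitor dose would not expose that.

I recommend the following work before she adopts the reagent.

First, and above all, she should compare the original oligo, its complement, the annealed duplex, and scrambles that preserve length and base composition. She should add constructs of one length with increasing repeat counts to locate the plateau, since single copies can bind misleadingly poorly.

Next, she should load each biotinylated DNA onto a surface plasmon resonance chip at about 60 response units. A blank and a twofold protein series from 50 to 800 nM make a reasonable start, with three minutes on and ten minutes off. The series should be moved as needed to span each Kd.

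She can then fit equilibrium response against protein concentration P using R = Rmax × P/(Kd + P), or use koff/kon where simple kinetics hold. Repeats present multiple sites, so the result is a ratio of apparent Kd values. Binding too weak to fit yields only a lower limit on Kd.

Finally, the free tag should show no binding, and a binding-site mutant, if she has one, should show less. Should chip and gel disagree, she should rerun the gel using the best ligand, subsaturating protein and several competitor doses, remembering that buffer and immobilization may contribute.

Her conclusion may survive, since it is unclear how often this pattern hides selectivity. Comparable affinities would support it for the sequences tested.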